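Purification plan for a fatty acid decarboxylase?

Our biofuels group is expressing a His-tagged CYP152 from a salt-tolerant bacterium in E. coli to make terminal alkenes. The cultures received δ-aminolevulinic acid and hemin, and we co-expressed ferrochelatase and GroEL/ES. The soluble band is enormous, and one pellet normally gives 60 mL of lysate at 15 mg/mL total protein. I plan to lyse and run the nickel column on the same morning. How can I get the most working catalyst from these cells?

Best answer: Allow another day, and incubate the cleared lysate with hemin before the column. Strong expression can outrun heme loading, so even with your supplements, about half of a CYP152 may lack its cofactor. Nickel resin captures empty and loaded enzyme alike, and your gel cannot distinguish them. Fortunately, much of the empty protein can still bind heme after lysis.

1. Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuge.
2. Precipitate nucleic acids with 0.1% (v/v) polyethylenimine, spin, and keep the supernatant.
3. Measure its total protein and weigh out 0.02 mg hemin per mg. If you still have 60 mL at 15 mg/mL, that is 18 mg.
4. Add the hemin and incubate for 16 hours.
5. Spin out the precipitate.
6. Load onto Ni-NTA, wash with 50 mM imidazole, and elute with 250 mM.
7. Desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. The two columns also clear surplus hemin.

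As general practice, I would dissolve the hemin freshly in a little dilute NaOH, add it dropwise with stirring, recheck the pH, and mix gently at 4 °C in the dark.

Expect roughly three quarters of the enzyme to carry heme, and about half again as much holoenzyme despite overnight losses. Repeating the incubation after purification is unlikely to add anything.

To find occupancy, divide moles of heme from a pyridine hemochromagen assay by moles of enzyme from Bradford. Look for a Soret peak near 415-416 nm. Nonspecifically bound hemin also counts in the assay, so confirm that fatty acid shifts absorbance toward 390 nm, and measure turnover per heme.

The evidence is narrow, and the dose and time may not be optimal. For your enzyme, purify an untreated aliquot alongside and compare occupancy and total activity.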